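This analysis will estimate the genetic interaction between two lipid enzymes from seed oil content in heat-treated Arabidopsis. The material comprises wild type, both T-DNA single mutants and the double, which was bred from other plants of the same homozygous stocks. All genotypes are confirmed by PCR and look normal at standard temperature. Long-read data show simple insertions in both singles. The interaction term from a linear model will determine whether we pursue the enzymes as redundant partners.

Before fitting, we will examine every mutant line directly. A PCR-homozygous stock can contain different structures beside an insertion, so the double could carry a duplication whose effect under heat would be counted as interaction. Using long reads from the assayed generation, we will assemble each locus per line and divide depth across several hundred flanking kilobases by the genome median. Ratios near 1, 1.5 and 2 indicate no, heterozygous and homozygous duplication. If structures differ, interpretation will wait until the genotypes are rebuilt with an independent allele.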